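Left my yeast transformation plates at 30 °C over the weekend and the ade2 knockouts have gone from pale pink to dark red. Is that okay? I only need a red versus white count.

Yes, that's fine, and it makes counting easier. The ade2 mutants accumulate more red pigment as the adenine in the plate runs out, while Ade+ colonies stay white or cream.

- Count against a white background, and take a photo for your records.
- Tally red and white sectored colonies separately, since they usually reflect editing after the first division or two colonies merging.
- Note any tiny white colonies separately too. They may be late background or petites, which can stay pale even when they lack ADE2. If there are enough to affect your result, patch a few onto medium without adenine, where knockouts won't grow.

If you can't count today, wrap the plates and keep them at 4 °C, where the colour holds well.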